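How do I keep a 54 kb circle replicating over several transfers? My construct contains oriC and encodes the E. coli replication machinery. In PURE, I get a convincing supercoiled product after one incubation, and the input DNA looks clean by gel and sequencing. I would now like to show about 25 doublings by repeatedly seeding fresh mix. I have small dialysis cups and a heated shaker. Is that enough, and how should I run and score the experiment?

That equipment may well be enough, provided you add dextran. You will hear that bulk reactions always succumb to smaller circles, which copy faster while using proteins made by the large ones. Their advantage is real, but it only matters once they exist. They probably come from breakage and religation in the reaction, and crowding may reduce this by stabilizing DNA or proteins.

First, make sure expression is adequate on your actual circle, because a little reporter can miss deficiencies. Spike in sets of purified proteins, then individual ones. If primase or single-stranded DNA-binding protein is short, try codon optimization or a translation-enhancing N-terminal tag.

Next, flank oriC with inward-facing ter sites and include Tus, RecG, RecJ and exonucleases I, III and V. These reduce aberrant products, though smaller circles can still emerge.

Now for the crucial part: **use 8% (w/v) dextran 200,000 inside and outside the cup in all rounds.** Set up 10 µl with 50 pM DNA against 150 µl, separated by a 6–8 kDa membrane, and shake at 37°C for nine hours. Run cups lacking dextran alongside for no fewer than three rounds, since they may look fine initially.

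To score a round, let intermediates finish for 15 minutes at 37°C in an aliquot diluted fivefold with replication buffer containing supercoiling and repair enzymes and RNase A. Run 0.5% agarose with a dilution series and measure only the full-length supercoiled band. Don't worry about a little linear or well-bound DNA.

Divide output by input and dilute the unpurified reaction that many times over into fresh mix. Doublings add as log2 of each ratio, so five 32-fold rounds would make 25.

Your last lanes should resemble your first. Sequence anyway, because origin mutants can spread without a size change, and remember that gels overlook rare deletions. Beyond roughly your target length, or with larger circles, this is untested and droplets may still be needed.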